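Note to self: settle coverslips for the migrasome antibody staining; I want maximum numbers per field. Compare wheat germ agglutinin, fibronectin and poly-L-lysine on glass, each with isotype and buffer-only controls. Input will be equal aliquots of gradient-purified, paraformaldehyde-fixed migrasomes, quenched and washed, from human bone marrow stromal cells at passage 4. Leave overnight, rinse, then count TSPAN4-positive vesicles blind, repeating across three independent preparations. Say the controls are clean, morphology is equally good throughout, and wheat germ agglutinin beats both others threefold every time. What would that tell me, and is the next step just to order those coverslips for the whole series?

My migrasomes will already be purified and fixed when they meet the glass, which changes what a coating can do. Fibronectin is the customary choice because living cells migrate on it and anchor their retraction fibres through integrins, producing migrasomes as they go. Here nothing migrates, and cross-linked integrins may bind poorly. Wheat germ agglutinin needs only surface sialic acid and N-acetylglucosamine, which should largely survive paraformaldehyde, while poly-L-lysine relies on charge. A lectin win is therefore plausible, and it would mean better capture and retention through the rinse. It would say nothing about migrasome formation, since every coverslip receives an equal share of the same finished material.

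Could the threefold difference be false? A lectin can bind glycans on antibodies, but that should produce signal in the isotype controls, and those are clean. Clean buffer-only controls argue against fluorescent specks in the coating, and quenching makes sticking through leftover aldehydes unlikely. Fragmentation could inflate the count, although equally good morphology gives me no reason to suspect it. Blind counting and the same result in three independent preparations make observer bias or one lucky batch poor explanations.

There remains some risk that the lectin favours more heavily glycosylated vesicles, and TSPAN4 alone does not prove that each object is a migrasome. Selective capture would matter if I were estimating the proportions of subtypes in the original population. My aim, though, is plenty of intact objects to stain, and the gradient purification and morphology support their identity well enough for that. The comparison also already includes antibody staining, so it shows that the surface is compatible with the kind of detection I need. Another experiment to explain why it wins would not change my choice.

So I would read the result as roughly three times as many stainable, TSPAN4-positive vesicles retained per field from this fixed input. That is the quantity I wanted to maximise, measured on the material I will use, and I would order the wheat germ agglutinin coverslips for the whole series.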